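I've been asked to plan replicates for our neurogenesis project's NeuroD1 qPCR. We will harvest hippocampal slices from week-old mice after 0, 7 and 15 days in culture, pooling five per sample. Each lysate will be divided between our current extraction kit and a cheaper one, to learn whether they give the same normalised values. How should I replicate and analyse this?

A stage marker measured in bulk after culture gives me pause, because a transcript can stop reflecting the process it marks in the animal. NeuroD1 can sit near baseline in these slices for two weeks while granule cell production falls about 90%, a decline that DCX and Hes5 do follow.

That may well happen in ours. But to mislead me, it needs an inference from RNA to new neurons, and I am comparing halves of one lysate. Whichever cells made the transcript, both kits receive the same amount.

So NeuroD1 stays. I'll start with four pools per age, mix each lysate well before splitting, and run the pairs in triplicate on the same plate. Then I'll report the mean paired ΔCt difference and its limits of agreement.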